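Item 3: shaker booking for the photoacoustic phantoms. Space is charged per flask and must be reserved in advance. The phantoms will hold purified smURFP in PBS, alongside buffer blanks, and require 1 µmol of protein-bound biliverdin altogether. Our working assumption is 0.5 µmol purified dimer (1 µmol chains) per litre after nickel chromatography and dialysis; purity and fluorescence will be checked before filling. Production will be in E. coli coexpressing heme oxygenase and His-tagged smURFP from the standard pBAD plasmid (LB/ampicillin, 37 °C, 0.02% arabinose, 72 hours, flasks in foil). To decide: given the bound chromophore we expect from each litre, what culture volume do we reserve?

One micromole of chains per litre suggests one litre if every chain carries biliverdin, or two litres if each dimer carries only one. Both figures assume that the cells make enough chromophore to load the protein. Do they?

Arabinose induces abundant smURFP, but does not correspondingly increase heme synthesis. Heme oxygenase can only convert the heme available, and in doing so it drains a cofactor the cells need for respiration. It also needs oxygen and reducing equivalents, while the LB has no added heme precursor. Protein production could therefore greatly outrun biliverdin supply.

Would 72 hours let it catch up? Some further loading is plausible, but most of that time is spent in stationary phase with depleted nutrients. Ampicillin will also have been degraded long before harvest. The foil protects existing pigment from light without supplying any more.

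What does purification select for? Nickel binds the His tag whether or not the chain carries chromophore, so empty protein counts towards the stated yield. Dialysis will not strip covalently attached biliverdin, and PBS is a suitable buffer, so loss at that stage is a minor concern. However, a mostly empty preparation would still look pure on a gel and fluoresce. The planned checks could pass with far too little absorber for the phantoms.

The volume thus depends on an occupancy that has not been measured. At one biliverdin per ten chains it is ten litres, and at one per twenty it is twenty. These are illustrations, but they show the risk in booking one or two.

Before reserving the production run, grow one flask under the intended conditions, purify and dialyse it, and quantify bound biliverdin from its absorbance near 642 nm, using an extinction coefficient per chromophore. Then reserve 1.25 µmol divided by the measured micromoles per litre, which allows a margin for filling losses. A result of 0.1 µmol per litre would mean booking 12.5 litres.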